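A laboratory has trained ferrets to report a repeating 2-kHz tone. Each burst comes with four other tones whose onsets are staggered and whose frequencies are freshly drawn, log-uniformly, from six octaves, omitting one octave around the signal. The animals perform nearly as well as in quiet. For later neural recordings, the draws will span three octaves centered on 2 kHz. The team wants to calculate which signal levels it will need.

With N tones of power P spread over W available octaves, a nearby region of width b receives mean power NPb/W. If threshold followed that power, the shift would be 10 log10(Wold/Wnew), here 10 log10(5/2), or 4 dB.

Detection also requires segregating the signal, however. Write the broadband threshold as Q + M, where Q is the quiet threshold and M is masking. Easy segregation keeps M small. With three octaves, that advantage can largely vanish, and threshold approaches E, the value for on-frequency maskers. The predicted shift is therefore approximately E − Q − M. Individuals with small M shift most, so thresholds converge. The masking available for spatial separation to remove also grows from M to about E − Q.

Accordingly, measure Q and M in each animal, then measure E using tones within a third of an octave of 2 kHz, with unchanged count, level and timing. Start above E. Until then, allow for a rise of about 20 dB. That allowance rests on limited human evidence, so verify it by interleaving both ranges in each ferret.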